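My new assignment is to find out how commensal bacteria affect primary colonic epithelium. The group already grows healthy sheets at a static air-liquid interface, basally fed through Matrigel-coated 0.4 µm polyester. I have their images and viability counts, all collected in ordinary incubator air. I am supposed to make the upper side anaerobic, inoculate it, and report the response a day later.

Those images cannot tell me whether the sheets will survive my conditions. Removing apical oxygen can open damaged patches, and adding commensals can destroy most of the layer. I might mistake a failing support for a bacterial effect.

Bigger pores alone would leave me without confluence, so I need 8 µm polyester with collagen I dried onto it.

For anchoring, I will use plasma for 5 minutes, 5% aqueous 3-aminopropyltriethoxysilane for an hour, a wash, and 1% glutaraldehyde for 30 minutes. Once air-dried, each membrane gets 200 µL of neutral 1 mg/mL collagen in a 12 mm mold. That gels for 30 minutes at 37 °C, then dries unmolded at 40 °C for at least 5 hours. After rinsing, mounting on oxygen-impermeable inserts, and disinfecting, I will add 1% Matrigel. Six submerged days and four aerobic days come before sealing.

This approach has had little validation. I will therefore rehearse the whole exposure for every donor on both supports and map total coverage, since cells that have fallen off never stain as dead.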